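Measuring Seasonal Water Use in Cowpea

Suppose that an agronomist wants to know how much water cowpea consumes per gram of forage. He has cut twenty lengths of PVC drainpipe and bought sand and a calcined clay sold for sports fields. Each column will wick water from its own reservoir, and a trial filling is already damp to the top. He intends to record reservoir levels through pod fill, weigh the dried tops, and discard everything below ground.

Dampness shows only that water rises. Some calcined clay mixes wick well yet spot leaves or kill plants early, so first grow cowpea to maturity in this particular product.

Put polyethylene tubing inside every pipe as well, leaving the lower end open for wicking. Skipping it seems reasonable when roots are discarded, but soybean grown this way without liners can develop small shoots and shallow roots. Similar stunting would make these water figures unrepresentative. Whether cowpea responds likewise is uncertain, so keep the liners unless replicated columns with and without them give similar shoot weights and root depths.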